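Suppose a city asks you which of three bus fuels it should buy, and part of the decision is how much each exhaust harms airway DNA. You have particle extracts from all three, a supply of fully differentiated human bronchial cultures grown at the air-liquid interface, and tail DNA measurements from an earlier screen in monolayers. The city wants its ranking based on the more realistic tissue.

Before you rank anything, think about your controls. To see bulky adducts, you stall their repair with hydroxyurea and cytarabine. Monolayers tolerate 1 mM and 10 µM respectively, but that mixture raises background in differentiated tissue, so your fuels could look alike. Titrate down, centering on a quarter of each: 0.25 mM and 2.5 µM, given basally for the 24-hour exposure. Look for healthy controls near 20% tail DNA and a detectable response to about 0.57 µg/cm² apical benzo[a]pyrene. Those figures have thin support, so confirm them in your cultures, and then compare fuels.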